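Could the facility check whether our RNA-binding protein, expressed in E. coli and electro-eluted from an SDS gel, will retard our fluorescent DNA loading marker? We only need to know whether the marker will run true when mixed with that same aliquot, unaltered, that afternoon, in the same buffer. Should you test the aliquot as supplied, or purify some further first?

A negative binding result from cell-derived material usually calls for caution, because substances that travel with a sample can block its activity. Bacterial RNA can stay with such a protein through SDS purification and mask DNA binding, probably by covering the site. If you were asking whether the protein can bind DNA at all, we would compare RNase-treated and untreated portions.

Your question, however, concerns the contents of one tube on one day. Any masking in our test will apply equally in your experiment, whereas cleaner protein might behave differently. Send the aliquot as it is. We will run the marker with and without it at your working concentration, and if the fluorescent band is unchanged, you can go ahead.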